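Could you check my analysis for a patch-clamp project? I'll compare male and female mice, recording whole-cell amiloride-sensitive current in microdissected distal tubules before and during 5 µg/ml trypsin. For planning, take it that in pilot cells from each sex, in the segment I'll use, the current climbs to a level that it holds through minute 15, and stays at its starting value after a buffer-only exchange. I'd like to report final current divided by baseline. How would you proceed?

Your treated currents hold their level and your buffer-only currents stay flat, in both groups being compared. Those are the conditions under which the ordinary plateau-to-baseline ratio is right.

The ratio fails when a response fades or the baseline moves. At 20 µg/ml trypsin, responding mouse tubule currents usually crest within 3–5 minutes and then fall, so waiting loses part of the activation. Currents in the late connecting tubule and initial collecting duct also tend upward without protease. The first problem calls for a fixed early reading, and the second for subtracting matched mock values. On the pilot you describe, you have neither a peak to miss nor drift to remove.

Keep 2 µg/ml soybean trypsin inhibitor in the enzyme-free solutions as a routine precaution. Use 4 µM amiloride to measure the sensitive current just before trypsin and again on the plateau. Divide the plateau value by the baseline value for each cell, and compare those ratios between males and females.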